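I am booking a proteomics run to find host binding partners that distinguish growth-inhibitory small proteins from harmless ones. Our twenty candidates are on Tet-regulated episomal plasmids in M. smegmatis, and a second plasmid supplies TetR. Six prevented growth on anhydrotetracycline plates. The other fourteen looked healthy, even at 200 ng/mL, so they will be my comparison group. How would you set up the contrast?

Your contrast depends most on the group labels, and the fourteen are not yet secure. Even generous inducer can leave enough TetR repression to hide an inhibitor. Its partners would then appear in your harmless group, and you might discard the very interactions you want.

Before booking, introduce all twenty plasmids, at equal DNA amounts, into a single batch of TetR-free cells. Run empty vector, an established inhibitor and a mock electroporation too. Check each preparation in uninduced TetR cells, where yields should be normal. Count colonies from selective dilution plates, convert to colonies per microgram, and divide by the value for empty vector in the matching host. Repeat on another day.

Expect inhibitors around 0.001 or lower, while harmless genes may dip to about 0.1. These guides come from few proteins, so begin at 0.01 and adjust for your scatter.

Put anything reproducibly positive by either route in the inhibitory group. Choose comparators that grow normally in both, retain intact promoters and inserts without TetR, and show protein levels comparable to an inhibitor's on a Western blot. Then compare partner enrichment between those groups.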